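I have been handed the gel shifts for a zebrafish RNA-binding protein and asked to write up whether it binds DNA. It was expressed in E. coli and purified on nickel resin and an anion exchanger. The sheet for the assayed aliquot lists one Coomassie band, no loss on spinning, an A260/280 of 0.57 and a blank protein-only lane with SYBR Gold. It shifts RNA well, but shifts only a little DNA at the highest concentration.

The ratio of 0.57 catches my eye, because that is what protein alone should give. Nucleic acid absorbs so strongly at 260 nm that modest contamination would push it up, and the empty stained lane agrees.

I would distrust weak DNA binding if the preparation still held RNA from its bacterial host. Such RNA can outlast even harsh purification and probably covers the surface that DNA would use. That would call for comparing digested and undigested portions. Here the very aliquot used in the assay is already shown to be clean and soluble, so I have no reason to add RNase or repurify it.

I will do the normal analysis. I will subtract background, measure free DNA in each lane relative to the probe-only lane, and plot depletion against protein concentration. I will also check that the partial shift repeats. Since the curve never approaches saturation, I will not quote a dissociation constant.

My write-up will describe weak DNA binding in vitro by a preparation active on RNA, with no claim about sequence preference or what happens in embryos.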